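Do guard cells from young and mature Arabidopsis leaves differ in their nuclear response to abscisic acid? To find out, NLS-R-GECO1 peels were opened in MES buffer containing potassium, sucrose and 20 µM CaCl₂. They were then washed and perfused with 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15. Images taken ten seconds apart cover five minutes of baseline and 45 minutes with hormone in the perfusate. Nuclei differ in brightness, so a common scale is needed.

A nucleus's fluorescence can be written as F(t) = a·g(t), where a reflects sensor abundance and optics, and g reflects nuclear Ca²⁺. Averaging the 30 baseline frames gives F₀ = a·g₀. The unknown brightness factor then cancels:

y = (F − F₀)/F₀ = (g − g₀)/g₀.

This measures departure from rest provided g₀ really represents rest. That assumption can fail when nuclei are imaged in calcium-containing opening buffer. Just 20 µM CaCl₂ can drive fluctuations despite 50 mM KCl, raising g₀ and putting extra peaks into g.

Here, however, CaCl₂ was supplied only during opening. The peels were washed, and neither the baseline solution nor the hormone solution contained added calcium. There is consequently no term for it to include, and ordinary normalization applies to the existing data.

Calculate y for each nucleus and count excursions that rise and fall by at least 0.5, checking this cutoff against baseline noise. Since the peaks vary in shape, also integrate by summing (y₁ + y₂)(t₂ − t₁)/2 over adjacent frames. Compare both measures between leaf ages.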